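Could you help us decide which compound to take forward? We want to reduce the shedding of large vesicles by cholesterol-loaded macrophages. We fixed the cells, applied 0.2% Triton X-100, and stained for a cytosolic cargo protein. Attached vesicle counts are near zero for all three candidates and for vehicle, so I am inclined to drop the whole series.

Your counts reflect whatever the detergent left behind, and stripping could have flattened every group. Fixed macrophages can lose vesicles at only 0.004% Triton plus 0.01% SDS.

Postpone the decision and repeat with fresh cultures, substituting 0.0006% Triton plus 0.0015% SDS in PBS. After 8 minutes at room temperature, wash gently once and continue detergent-free. Perhaps half the vesicles will still vanish, so the totals will run low. Because that proportion is uncertain, take transmitted-light counts before and after staining, and rank compounds only if retention is similar across groups.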